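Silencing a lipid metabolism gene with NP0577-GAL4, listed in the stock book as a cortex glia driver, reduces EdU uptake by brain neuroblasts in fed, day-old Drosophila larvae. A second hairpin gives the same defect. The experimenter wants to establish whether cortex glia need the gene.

**1. Does the second hairpin settle the matter?**

No. Both hairpins act wherever NP0577-GAL4 does, and at this age it appears to reach some other glia alongside all cortex glia.

**2. How should the experimenter check?**

She should drive a nuclear reporter under identical conditions, classify all Repo-positive nuclei in whole hemispheres by anatomy alone, and calculate the proportion labeled in each subtype.

**3. What can she then conclude?**

The gene is needed in NP0577-expressing cells, whose subtypes she should list. Singling out cortex glia requires the defect to persist when the others are spared.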